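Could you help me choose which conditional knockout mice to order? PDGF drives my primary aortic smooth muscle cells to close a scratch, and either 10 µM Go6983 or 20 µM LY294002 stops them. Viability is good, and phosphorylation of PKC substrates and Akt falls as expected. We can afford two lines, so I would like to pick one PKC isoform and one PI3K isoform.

Inhibitors of different kinases can stop migration through one shared off-target, and both of yours reportedly affect L-type calcium channels, which smooth muscle expresses. Repeats, viability and blots cannot exclude that, so delay the order.

Repeat the scratch with unrelated inhibitors: a PKC pseudosubstrate and replenished wortmannin at up to 1 µM, confirming sustained kinase suppression. Test nifedipine and diltiazem separately, and PMA alone for sufficiency.

Pursue isoforms only where independent inhibitors agree. If migration survives verified kinase suppression, your original hit was probably off-target. If both channel blockers work, try channel knockdown before buying mice.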